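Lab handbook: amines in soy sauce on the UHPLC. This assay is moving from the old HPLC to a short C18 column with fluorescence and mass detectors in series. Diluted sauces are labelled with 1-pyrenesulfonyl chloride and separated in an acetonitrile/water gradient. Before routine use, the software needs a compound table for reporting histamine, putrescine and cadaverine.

Most people would assign one retention window per amine. That suits linear polyamines, but fully labelled histamine can give three widely separated peaks, all with excimer fluorescence.

1. Inject histamine alone and a reagent blank, searching the entire gradient, because evidence for this pattern is limited and columns differ.
2. Confirm that candidates grow with concentration, emit near 486 nm and show m/z 640, which excludes partly labelled products.
3. Separate cadaverine from the histamine peak just after it (resolution at least 1.5), since overlap inflates cadaverine.
4. Sum all histamine areas in standards and sauces, because each peak's share may vary.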